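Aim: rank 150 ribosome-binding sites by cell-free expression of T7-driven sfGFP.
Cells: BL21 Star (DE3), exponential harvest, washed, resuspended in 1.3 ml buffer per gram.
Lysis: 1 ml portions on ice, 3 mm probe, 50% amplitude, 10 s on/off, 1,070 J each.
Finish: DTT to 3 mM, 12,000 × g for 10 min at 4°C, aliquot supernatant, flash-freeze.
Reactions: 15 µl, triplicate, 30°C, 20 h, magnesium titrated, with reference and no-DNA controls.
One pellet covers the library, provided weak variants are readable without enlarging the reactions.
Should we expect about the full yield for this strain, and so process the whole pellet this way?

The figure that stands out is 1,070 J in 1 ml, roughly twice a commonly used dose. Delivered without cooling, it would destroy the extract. Ice and rests will remove much of the heat, but do they make the extra energy harmless? Once most cells are open, further bursts release little more and act on machinery that is already exposed. Magnesium titration could not replace activity lost there, and weak variants would be the first to sink into background. The settings justify that doubt, but cannot tell us whether the loss is trivial or serious.

Going by experimental results with this setup, BL21 Star can perform best near 540 J/ml and lose activity at about twice that. An hour at 37°C followed by a second spin can recover some of the loss, although this strain does well without that step at the lower dose. These findings have a narrow basis, and the cause of the rescue is untested.

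I would expect reduced yield and would not process the whole pellet yet. Lyse one 1 ml portion at 540 J and another at 1,070 J, finish both as written, and compare the reference and an expected weak variant against no DNA. Process the remainder at the better dose.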